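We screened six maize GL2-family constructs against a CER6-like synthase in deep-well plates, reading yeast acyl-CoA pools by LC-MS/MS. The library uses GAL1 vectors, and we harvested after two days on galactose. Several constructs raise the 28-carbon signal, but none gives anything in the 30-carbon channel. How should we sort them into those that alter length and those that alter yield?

The longest chain that yeast makes depends on the expression regime as well as the proteins, whichever detector you use. Galactose induction can make a maize extender look like a yield booster, so postpone sorting. Express both partners from GPD on high-copy plasmids in a wild-type diploid, using selective glucose medium at 30°C for 72 hours. Change promoter, sugar and time together, because their separate effects are unknown. Verify detection with a 30-carbon standard, count longer products absent from empty-vector and both single-gene wells, and confirm in another diploid. Keep negatives provisional.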